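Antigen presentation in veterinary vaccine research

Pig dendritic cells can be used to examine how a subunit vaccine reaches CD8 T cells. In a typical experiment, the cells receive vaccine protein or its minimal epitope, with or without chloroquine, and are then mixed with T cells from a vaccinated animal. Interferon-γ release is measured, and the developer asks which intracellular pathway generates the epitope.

Before crediting endosomes, stain the restricting swine MHC-I molecule under assay conditions and divide background-subtracted fluorescence with drug by that with vehicle. Chloroquine can lower MHC-I while the epitope control, probably saturated, stays normal. If staining falls, weaker presentation cannot be attributed specifically to processing. Use inhibitors that preserve MHC-I and viability, and determine the pathway separately with and without a TLR4 agonist given alongside antigen, since stimulation can create proteasome dependence. Both cautions rest on limited evidence from human cells and need testing in pigs.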